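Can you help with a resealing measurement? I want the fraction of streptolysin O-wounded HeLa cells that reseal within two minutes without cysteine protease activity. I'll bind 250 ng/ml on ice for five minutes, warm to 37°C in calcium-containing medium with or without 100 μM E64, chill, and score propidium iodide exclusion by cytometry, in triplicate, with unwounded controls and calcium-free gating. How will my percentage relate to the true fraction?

Your readout asks whether a cell still admits propidium iodide after chilling. Cold largely stops repair while leaving existing pores open, so it gives a reasonable snapshot at two minutes. A cell that was never wounded also excludes dye, however. This would inflate your figure if many escaped the toxin, whose activity varies between lots, but your calcium-free sample measures that directly. If nearly all of those cells stain, the error is only a few points.

I also wondered whether E64 can act in time, since it crosses intact membranes poorly. Here it has immediate access to secreted lysosomal proteases, and the toxin's pores are enormous compared with the inhibitor, so it enters the wounded cells along with calcium. At 100 μM, inactivation of accessible cathepsins and activated calpains should take roughly seconds. A brief initial burst of calpain activity could escape, and proteases inside intact lysosomes will be largely spared, but the enzymes placed to act at the wound should be inhibited for most of your window.

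Any effect might also be peculiar to streptolysin O, because removing a protein-lined pore differs from closing a tear. That would matter for a claim about repair in general, but you are asking about these toxin-wounded cells, so it introduces no error. Nor should E64 appreciably disable the toxin, as it reacts with protease active-site cysteines far more readily than with ordinary thiols.

Your percentage should therefore approximate the true resealing fraction under cysteine protease inhibition. Calculate it as the dye-positive fraction without calcium minus that with calcium, divided by the calcium-free positive fraction minus the unwounded background. Keep E64 present from the start of warming, chill promptly, and use a scatter gate wide enough to retain damaged cells.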